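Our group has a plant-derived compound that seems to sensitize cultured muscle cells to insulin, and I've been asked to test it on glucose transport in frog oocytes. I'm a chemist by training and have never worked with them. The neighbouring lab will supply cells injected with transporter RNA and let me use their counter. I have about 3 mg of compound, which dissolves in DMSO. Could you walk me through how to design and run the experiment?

I'd measure radiolabelled 2-deoxyglucose uptake and ask whether your compound makes a low insulin dose work better. Ask for GLUT4 oocytes two to three days after injection, water-injected controls, and a handling lesson. Arrange isotope authorization too.

Keep the cells in ND96 saline, but rinse into a potassium-free version for treatment and uptake, because ND96's 2 mM potassium can mask their insulin response. Use 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4.

First establish an insulin response using 0, 10, 100 and 1,000 nM, in both buffers to check that removing potassium helps your transporter. Oocytes respond mainly through their IGF-1 receptors, so if you still get under about 1.5-fold, request coinjection of insulin receptor RNA.

Make a 10 mM DMSO stock (1 mg gives 250 µl at molecular weight 400) and freeze aliquots. Compare vehicle and compound at zero, submaximal and maximal insulin, using your muscle cell concentration and pretreatment time, with 0.1% DMSO throughout. Use ten oocytes per group and repeat with three frogs.

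Work at room temperature, keeping cells submerged and discarding mottled ones. Give insulin for 30 minutes, then add 50 µM tritiated deoxyglucose at 2 µCi/ml for 20 minutes, checking linearity in the pilot. Wash four times in ice-cold saline, dissolve each oocyte in 200 µl of 10% SDS, add scintillant and count. Subtract identically treated water controls.

A gain mainly at submaximal insulin suggests sensitization, while a gain without insulin suggests independent activation. If uptake falls, try adding compound only during uptake, since many plant polyphenols block glucose transporters directly.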